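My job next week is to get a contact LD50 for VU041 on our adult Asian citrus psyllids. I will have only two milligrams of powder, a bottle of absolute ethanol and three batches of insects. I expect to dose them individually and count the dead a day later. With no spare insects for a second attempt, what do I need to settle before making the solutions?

I should put 0.01% Tween-80 in the ethanol before any powder goes in. It increases VU041's topical potency in this species more than tenfold. Without it I could spend all three batches on a nearly flat curve, and stronger solutions might only waste powder. This is exactly the pairing for which the benefit is known, so I don't need a pilot.

I'll take 100 µL of Tween-80 up to 10 mL with ethanol, then take 100 µL of that up to 10 mL again. Dissolving 1.5 mg of VU041 in 1 mL gives me 300 ng per 200 nL droplet. Four threefold steps in the same vehicle complete the series.

Each batch must supply ten chilled adults per dose, treated on the abdomen, plus ten controls, making 180 insects overall. Controls get Tween-80 too, and I expect under 10% to die. At 24 hours I'll adjust the treated proportion dead, T, for the control proportion, C, using (T − C)/(1 − C), and fit the curve.

I'll make the vehicle first and report the LD50 as measured in ethanol with 0.01% Tween-80.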